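A glowing cell, most people doing transfections would assume, expresses everything in the DNA mix. Yet when three or more plasmids go in together, many cells detectably express only a subset, for reasons still unknown. Counting those as complete makes each complete cell seem less productive. More generally, success in one part of a target cannot vouch for the rest, and unnoticed failures weaken the result.

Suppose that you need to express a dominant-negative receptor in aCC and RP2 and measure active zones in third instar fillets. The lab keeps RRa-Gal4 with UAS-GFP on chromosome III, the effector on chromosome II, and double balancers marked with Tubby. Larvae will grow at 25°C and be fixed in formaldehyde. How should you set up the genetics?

A green nerve cord offers the same false reassurance as a green cultured cell. It could reflect aCC alone, leaving RP2 barely affected and apparently indifferent to the receptor.

With this driver, the variable to watch is copy number. One driver-GFP chromosome can label only aCC (muscle 1) at third instar, whereas two add RP2 (muscles 2, 9 and 10). Treat a plain outcross as aCC-only. You can improve coverage through the cross, with no need to sort cells, but results elsewhere are inconsistent, so verify it.

1. Use the balancers to make a stock homozygous for effector and driver.
2. Cross it to the homozygous driver, discarding Tubby larvae if a parent remains balanced.
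3. Prepare controls with two driver-GFP copies and no effector.
4. Stain a pilot for GFP and HRP, recording the fraction of hemisegments labelled on each muscle.
5. Confirm effector expression in both neurons, and score only terminals traceable to them.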